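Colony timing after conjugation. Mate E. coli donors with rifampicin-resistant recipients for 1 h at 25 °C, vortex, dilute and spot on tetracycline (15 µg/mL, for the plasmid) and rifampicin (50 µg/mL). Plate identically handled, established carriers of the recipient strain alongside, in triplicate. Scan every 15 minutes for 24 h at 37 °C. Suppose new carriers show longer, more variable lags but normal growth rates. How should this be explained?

I'll follow one plasmid from donor to scanned colony. It enters as a single strand, is copied, and begins expressing genes before its repressors have accumulated. That burst draws on the recipient's resources, and because transfer happens throughout the hour, cells reach the plate at different stages of recovery. Vortexing and dilution largely end mating. Some transfer could continue on the agar, but at dilutions giving separate colonies, contacts should be too rare to shift the whole distribution.

On the plate, the donors are stopped by rifampicin. Could it also hinder the new carriers? It would have to inhibit their transcription appreciably, yet the usual resistance comes from an altered RNA polymerase that tolerates far more than 50 µg/mL. That protection predates the plasmid and is shared by the established carriers, which meet the same drug. I therefore doubt that rifampicin creates the difference.

Tetracycline deserves more thought, since protection against it arrives with the plasmid. A cell plated just after transfer must make its resistance protein while translation is partly inhibited. However, with the common inducible pump, established carriers handled without drug must also induce it, while new carriers get an early burst of unrepressed expression. That narrows the gap, though late recipients could still be delayed, and any that never recover drop out of the count.

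Finally, the scanner sees a colony only after many divisions. Its appearance time preserves any early delay, whereas its growth rate describes descendants in which the plasmid has settled. Normal rates argue against a lasting extra burden.

I would explain the result as a transient cost of plasmid acquisition, paid mainly as lag and varying with transfer time and each cell's recovery. As measured, it includes establishing tetracycline resistance, so before calling it purely metabolic I would check how much persists at a lower, still selective tetracycline concentration.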